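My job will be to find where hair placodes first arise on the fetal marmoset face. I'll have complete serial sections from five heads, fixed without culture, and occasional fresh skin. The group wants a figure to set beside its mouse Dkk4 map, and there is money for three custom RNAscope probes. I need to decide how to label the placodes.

I needn't fear missing tiny structures between sampled levels, since the series are complete. The temptation is to pick a gene just because it would match the figure from another species. But sharing a developmental pathway doesn't oblige two animals to express all the same targets. If I use DKK4 alone and marmosets barely express it, I'll mark regions as empty when they already have placodes.

Humans give me grounds for suspicion. Their uncultured fetal placodes show essentially no DKK4 in situ, despite expressing other WNT targets. Since no one knows why, I can't assume this holds across primates. A quick RT-PCR won't decide it, because human skin can give a band and still not stain.

I'll order marmoset EDAR, SHH and DKK4, and verify the first two on recognisable placodes. To test the third, I'll borrow the treatment that induces it in human explants: about 20 hours with 250 ng/mL WNT3A and 500 ng/mL RSPO2, beside a vehicle control. Blank stimulated skin would leave me troubleshooting. If it stains and native EDAR-positive placodes don't, I'll report DKK4 as below detection and draw the map from EDAR and SHH.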